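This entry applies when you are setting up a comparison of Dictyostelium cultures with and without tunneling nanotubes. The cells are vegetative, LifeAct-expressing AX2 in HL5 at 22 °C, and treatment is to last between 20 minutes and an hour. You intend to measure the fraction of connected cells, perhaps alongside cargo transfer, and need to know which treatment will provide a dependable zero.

Do not rely on latrunculin B. At 10 µM it produces a reversible rise in tubes of more than tenfold, so abundant connections do not mean that your stock has spoiled. Latrunculin A probably won't solve this, judging from uncounted images in which tubes remain at 5 µM.

Apply 50 µM cytochalasin D, which removes all detectable tubes, and check it as follows.

1. Run vehicle, 10 µM latrunculin B, 50 µM cytochalasin D and both drugs, equalizing DMSO.
2. Score unfixed cells by brightfield or a promptly imaged membrane dye. Fixation damages tubes, and actin labels can mislead after these drugs.
3. Judge suppression mainly from the combination, since the untreated count is already close to zero.
4. Wash out and confirm that the cells regain shape and motility, as harmlessness at this dose is unproven.

Do not attribute lower cargo transfer to tube loss alone, because engulfment and movement can also change. Accept cytochalasin D if tubes withstand latrunculin alone, disappear under both cytochalasin treatments, and the cells recover. If tubes remain or recovery fails, alter the dose or inhibitor.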